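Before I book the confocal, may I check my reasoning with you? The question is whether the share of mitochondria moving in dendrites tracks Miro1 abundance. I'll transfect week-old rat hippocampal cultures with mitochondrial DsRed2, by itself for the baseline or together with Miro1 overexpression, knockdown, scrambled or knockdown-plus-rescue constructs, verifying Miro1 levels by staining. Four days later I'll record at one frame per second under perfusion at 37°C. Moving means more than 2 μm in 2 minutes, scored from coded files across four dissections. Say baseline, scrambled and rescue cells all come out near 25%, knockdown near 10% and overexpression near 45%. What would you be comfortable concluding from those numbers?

Let's put the numbers in order of Miro1 abundance: 10% moving when it is low, 25% when normal and 45% when high. Scrambled matches baseline, so expressing a hairpin does little by itself. Rescue returns to baseline, which makes an off-target explanation for the knockdown unlikely, and staining tells us that the protein changed as intended.

We should ask whether filling mitochondria with DsRed2 alters their transport. Heavy expression can stress cells, but the label sits in the matrix, away from the motor machinery on the outer membrane, and every group carries it. It might shift the absolute percentages a little. To create this pattern, it would have to suppress movement in knockdown cells, enhance it in overexpressing cells and spare the rescue. The agreement between DsRed2 alone and the two cotransfected controls also argues against an important effect of plasmid load.

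We might also wonder whether Miro1 changes speed, simply carrying mitochondria across our threshold. But 2 μm takes only a few seconds at typical speeds of roughly a few tenths of a micrometre per second, and we allow two minutes. A modest speed change could hardly produce a more than fourfold spread.

We can comfortably conclude that the share of mitochondria moving in these dendrites tracks Miro1 abundance and, because we manipulated and restored it, that Miro1 causally influences that share. It is needed for normal mobility and is limiting at baseline, since extra Miro1 recruits more mitochondria into the moving pool. The numbers do not establish strict proportionality or the motor mechanism, but they answer your question, so book the confocal.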